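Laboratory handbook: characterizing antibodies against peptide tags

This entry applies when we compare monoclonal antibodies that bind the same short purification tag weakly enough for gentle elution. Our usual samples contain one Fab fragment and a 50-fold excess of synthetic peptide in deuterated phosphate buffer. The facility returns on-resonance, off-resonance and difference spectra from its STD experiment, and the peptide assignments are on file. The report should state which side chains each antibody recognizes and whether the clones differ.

1. **Overlay each Fab's off-resonance spectrum with the free peptide's before calculating anything.** Record the reference with matching buffer, field and temperature, and compare every assigned signal's width and height. Exchange on and off the antibody can broaden a key side chain so much that it gives no STD, despite the peptide excess. The difference spectrum alone makes this look like an absence of contact.

2. **Inspect unfiltered data before selecting reporter protons.** Relaxation filters suppress broad lines, and picking only tidy peaks can remove the most informative ones.

3. **Set aside ambiguous broadening.** Label signals that are broad without Fab as undetermined, because their width is not evidence of binding. If all lines widen together, check shimming, viscosity and aggregation, because a uniform change identifies no epitope.

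4. **Calculate percentages only when marked selective broadening is absent.** Use STD = (I_off − I_on)/I_off, with the strongest proton set to 100%. Initial build-up slopes reduce bias from longitudinal relaxation, but they cannot rescue signals that have disappeared.

5. **Draw a qualitative diagram when particular protons broaden severely only with Fab.** Circle them as probably involved and enter their STD as unmeasurable. Star the surviving protons that show clear STD. Give no percentages for this clone, since normalizing the survivors would move the apparent epitope toward them.

6. **Interpret circles and stars together.** Both indicate probable participation. Write "no contact detected" only for residues that stay sharp and show no STD, since only there was a response observable.

7. **Restrict numerical comparisons to clones that passed the overlay.** Describe the rest in words, or a difference in exchange behavior may be reported as a difference in specificity.

8. **Test the assignment of broadening to exchange.** Extra peptide or a competitor should sharpen the lines, and changing temperature or field offers a further test. The overlay alone does not prove the mechanism, and it measures neither distance nor affinity.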